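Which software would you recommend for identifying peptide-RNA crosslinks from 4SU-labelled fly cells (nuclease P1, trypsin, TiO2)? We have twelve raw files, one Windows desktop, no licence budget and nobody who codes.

I'd use NuXL, which is part of OpenMS. It is free, runs on Windows through a graphical interface, and has 4SU presets that account for the way RNA adducts fragment.

Convert your files to mzML with ProteoWizard's MSConvert, with vendor peak picking as the first filter, then start with these settings:

- Use the UniProt Drosophila reference proteome with one protein per gene, plus contaminants and decoys.
- Choose the 4SU preset, up to two nucleotides, trypsin with two missed cleavages, and variable methionine oxidation. Include carbamidomethylation only if you alkylated.
- Make sure the adduct list includes the 4SU nucleotide after hydrogen sulfide loss with both one phosphate (+306.0253 Da) and two (C9H12N2O11P2, +385.9916 Da). Although P1 leaves monophosphates, the diphosphate can be the commonest adduct, and allowing two nucleotides won't cover it.
- For Orbitrap spectra, allow 10 ppm for precursors and 20 ppm for fragments.
- Filter crosslinks at 1% FDR separately from ordinary peptides, and inspect important sites in TOPPView.

Try your best file before queuing all twelve, and see which adducts you get. Known RNA-binding proteins should dominate. Because TiO2 also enriches phosphopeptides, check whether phosphorylation explains any doubtful spectra better, especially diphosphate matches, which weigh the same as a phosphopeptide carrying the monophosphate.

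If NuXL is too slow on your desktop, FragPipe is free for academic use and runs fast mass offset searches without coding, although you'll need to supply the 4SU adduct masses. If you already have Proteome Discoverer, the free NuXL node is the easier route.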